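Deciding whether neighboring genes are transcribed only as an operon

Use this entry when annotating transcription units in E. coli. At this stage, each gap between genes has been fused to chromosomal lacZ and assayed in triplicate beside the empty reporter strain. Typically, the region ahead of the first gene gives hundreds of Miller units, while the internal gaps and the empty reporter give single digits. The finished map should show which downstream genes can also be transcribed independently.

1. Mark gaps reading within a few-fold of the empty reporter as unresolved. An insert can depress background enough to conceal its own promoter, so scoring these as negative could remove real transcription units from the map.
2. Locate each gap's candidate −10 elements, preferably from mapped starts, because mutations only test the sites you choose.
3. Make a copy of each fragment with all candidates disabled, using T to A at −7 for sigma-70. This is the essential control, since it retains the fragment's length and junctions. Other sigma factors need different changes.
4. Pair every gap with its own disabled copy, because background may shift differently with each insert.
5. Assay each pair together in one host and medium, and take intact minus disabled. For independent cultures, combine the standard errors in quadrature. Extra empty-reporter replicates cannot replace this comparison.
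6. Draw an internal promoter wherever disabling reproducibly lowers expression, and seek a matching transcript as confirmation.
7. Otherwise, record "no activity detected from tested elements." Other sites or growth conditions could still allow independent transcription.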